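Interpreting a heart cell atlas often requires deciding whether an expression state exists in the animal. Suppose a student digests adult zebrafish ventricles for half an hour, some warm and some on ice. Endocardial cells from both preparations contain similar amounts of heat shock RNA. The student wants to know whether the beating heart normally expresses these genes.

Equal abundance leaves this unanswered, because cold digestion can itself induce heat shock and cold-specific genes. Evidence across tissues is sparse, so the student should measure synthesis directly. Both digestions receive 10 mM 4-thiouridine for 30 minutes, shielded from light. After iodoacetamide treatment and sequencing, each gene's T-to-C conversions are divided by its reference T bases sequenced. Unlabeled digests establish background, while intact fish labeled equally long reveal ordinary turnover. Rates well above both controls indicate induction during preparation. Because labeling is partial, unconverted molecules are not necessarily old.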